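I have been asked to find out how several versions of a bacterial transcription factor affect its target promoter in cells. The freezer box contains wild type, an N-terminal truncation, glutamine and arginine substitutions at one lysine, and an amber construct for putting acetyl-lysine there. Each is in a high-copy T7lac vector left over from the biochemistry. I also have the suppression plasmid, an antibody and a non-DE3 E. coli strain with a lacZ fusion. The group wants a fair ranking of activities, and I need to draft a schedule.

My reflex is to book the first week for recloning, on the grounds that without T7 polymerase I would get a fixed trickle at best. That assumption is unsafe. Such plasmids can respond to IPTG in a non-DE3 host, and can exceed the few hundred molecules per cell at which a scarce regulator normally works. So the first job is a titration of what is already in the box.

I will start by checking the genotype. The factor's own gene must be deleted, and native lacZ must be nonfunctional, or IPTG will generate β-galactosidase unrelated to my fusion. Then I will transform the constructs unchanged.

My series will be 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, crowded at the bottom because a few micromolar may suffice. I will collect everything at OD600 0.6, immunoblot, and divide each band by its lane's total protein. With our antibody, a lane of the undeleted parent will show me the native level.

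The blot then sets a separate dose for every construct. This is what makes the ranking fair, since equal inducer need not mean equal protein. The amber version, grown with its suppression system and acetyl-lysine, might need the top of the range to match lightly induced wild type. The truncation or an early amber codon could give nothing detectable, however well it purified from a DE3 host. If I cannot match them all, I will rank only those of similar abundance.

Reporter assays come next, with empty vector at each chosen dose. I cannot count zero IPTG as zero protein. Nor will I treat glutamine and arginine as acetylated and unacetylated lysine without validation, as they can behave differently in cells and in binding assays.

There is little evidence on how widely this works, so cloning remains my fallback. An absent or unresponsive band sends me to a host-recognized promoter. Needing a real off state, or native levels or less, sends me to a tightly controlled low-copy or chromosomal construct.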